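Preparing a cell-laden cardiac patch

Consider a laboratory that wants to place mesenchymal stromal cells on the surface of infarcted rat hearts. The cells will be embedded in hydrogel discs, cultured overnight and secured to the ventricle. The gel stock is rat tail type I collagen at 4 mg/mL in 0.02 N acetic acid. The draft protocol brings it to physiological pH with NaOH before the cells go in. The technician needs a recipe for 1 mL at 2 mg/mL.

Adding base first causes trouble when the material is the self-assembling peptide PuraMatrix and the aim is to coat a heart. That peptide clumps when neutralized with NaOH, and more cells die. Sonicating the clumps restores viability but gives a coat that soon leaves the heart, so the peptide is used unneutralized.

The stock here, however, is collagen. Neutralized collagen remains liquid for a working period on ice and forms its fibril network on warming. Neutralization is the normal route to a gel containing living cells, and the draft protocol should go ahead.

1. Chill the collagen, tubes, sterile water, 10× phosphate-buffered saline and 1 N NaOH on ice. Cold delays gelation while you mix.
2. Calculate the collagen volume as final volume × target concentration ÷ stock concentration. Here, 1,000 µL × 2 ÷ 4 gives 500 µL.
3. Estimate the base. For stock in 0.02 N acetic acid, a usual starting amount of 1 N NaOH is 0.023 times the collagen volume, or 11.5 µL. Check this against the supplier's instructions.
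4. Combine 90 µL of the 10× saline, 11.5 µL of NaOH and 298.5 µL of water. Add the collagen and mix without making bubbles, giving 900 µL.
5. Spot a little on narrow-range pH paper and adjust to about 7.2–7.4 if needed.
6. Gently mix in the cells in 100 µL of cold medium. Adding them last spares them contact with acid or concentrated base.
7. Dispense promptly into molds and incubate at 37 °C for 30–60 minutes, until set. Cover with warm medium and culture overnight.
8. Before surgery, stain a spare disc for live and dead cells, and confirm that it can be lifted without tearing. In the first animals, check that the patch stays where it was secured.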